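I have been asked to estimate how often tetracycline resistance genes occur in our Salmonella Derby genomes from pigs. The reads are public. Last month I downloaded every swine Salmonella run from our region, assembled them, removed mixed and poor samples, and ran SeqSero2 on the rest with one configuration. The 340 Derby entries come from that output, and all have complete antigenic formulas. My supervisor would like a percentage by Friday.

A serovar stored in a database can differ from a local call, even from the same program. Had I selected by stored names, I would retype everything and settle conflicts with antigen-gene trees and genome clustering, since a cgMLST label can conceal a relative with different antigens.

But I selected these reads by host and region, and the names already come from my own run. There is no inherited label to check. I will screen for the resistance genes, divide the number of positive genomes by 340, and report that percentage for this collection.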